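**Study guide: which count sets the sample size?**

At a constant 30 °C, a mosquito can carry malaria cysts in its gut and never become infectious. Many such infections fail to reach the salivary glands, although nearly all arrive at moderate temperatures. Gut counts therefore become misleading in the heat.

A fly larva short of moulting hormone may moult once when fed cholesterol, probably by using residual enzyme activity, and then stall. Scoring that moult as rescue exaggerates what the supplement has repaired.

Both measurements stop before the last hurdle.

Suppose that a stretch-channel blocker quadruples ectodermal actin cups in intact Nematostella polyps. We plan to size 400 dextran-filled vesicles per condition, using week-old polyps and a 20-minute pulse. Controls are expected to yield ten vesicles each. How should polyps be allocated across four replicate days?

The only treatment effect supplied concerns an intermediate, whose chance of completion the treatment might also change.

| System | Early sign | Required outcome |
|---|---|---|
| Mosquito | Gut cyst | Parasites in glands |
| Fly | One moult | Continued development |
| Polyp | Cup | Filled vesicle |

Allocating a quarter as many treated polyps could thus produce only 100 vesicles.

For this anemone, that is a suspicion. It rests on intact Hydra, where 50 µM GdCl3 markedly increases cups, yet a 20-minute pulse reveals no detectable gain in filled macropinosomes, for unresolved reasons. Start from the control yield and allocate 40 polyps to each condition, ten per day. Pulse and wash both groups together, and count retained vesicles over equal areas. Cut the treated allocation only if those cargo counts show a gain across at least three independent preparations.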